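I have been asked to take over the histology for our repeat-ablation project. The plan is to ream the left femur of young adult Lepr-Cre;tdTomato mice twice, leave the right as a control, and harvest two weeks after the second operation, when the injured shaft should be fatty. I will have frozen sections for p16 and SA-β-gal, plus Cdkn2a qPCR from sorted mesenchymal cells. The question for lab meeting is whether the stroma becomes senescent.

The usual move is to count marker-positive red cells and call them stroma, but red only records ancestry. Repeated injury turns some stromal cells into adipocytes that stay red, and at this age and time point the signal lies mainly in adipocytes. The sorted fraction probably contains few of them, so higher Cdkn2a would keep a stromal contribution possible. Bulk qPCR still cannot tell me which cells express it.

I will therefore pair each marker with perilipin and LepR antibodies, both at 1:200, on 7 µm sections from both legs. Adipocytes get one tally, and perilipin-negative, LepR-positive stroma gets another. For doubtful nuclei, I will try z-stacks first. The key comparison is whether the marker-positive fraction of red cells still exceeds the control leg once adipocytes are removed from both numerator and denominator.

If the excess vanishes, I will call it adipocyte-associated. If both populations contribute, I will show both. I will say "stromal senescence" only if the increase holds in the stromal tally and an arrest or DNA damage marker agrees.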